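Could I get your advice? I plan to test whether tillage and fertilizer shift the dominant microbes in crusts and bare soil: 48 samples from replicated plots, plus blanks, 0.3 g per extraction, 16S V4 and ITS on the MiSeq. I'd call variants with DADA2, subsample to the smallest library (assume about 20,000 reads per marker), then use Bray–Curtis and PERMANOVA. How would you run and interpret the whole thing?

Bray–Curtis sums differences in abundance, so common variants drive it and rare ones contribute little. Would subsampling lose too much? At 20,000 reads, a variant at 1% gets about 200 reads, and one at 0.1% about 20. You'll miss some of the rare tail, but your question concerns the dominant organisms, so that depth is ample.

I'd go ahead, randomising samples across extraction and PCR batches. Trim primers, run DADA2 separately for each marker, and avoid fixed-length truncation for ITS. Check the blanks, remove contaminants and chloroplast, mitochondrial or other non-target reads, then subsample.

For each marker, plot an ordination and fit tillage, fertilizer, sample type and their interactions. Permutations should follow the field layout, with plots as the replicates for management effects. Report R² alongside p-values, and check dispersion to help distinguish a shift from greater variability.

A significant treatment effect with similar dispersions means management changed the relative abundances of the common microbes. An interaction with sample type means crusts and bare soil responded differently.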